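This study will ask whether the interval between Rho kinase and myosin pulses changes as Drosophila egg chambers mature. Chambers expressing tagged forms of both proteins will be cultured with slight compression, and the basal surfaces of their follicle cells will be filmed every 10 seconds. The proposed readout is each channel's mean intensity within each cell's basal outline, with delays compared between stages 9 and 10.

The regulator here is Rho kinase, whose pulses, like myosin's, appear in the whole-cell basal mean. A patch measurement becomes necessary for a protein such as myosin phosphatase, which oscillates locally under a nearly flat cell average. We will therefore correct the outline traces for bleaching, normalize each to its mean, and define the delay as the τ maximizing corr[myosin(t), Rho kinase(t + τ)], with negative values indicating that the kinase leads. Delays will be summarized per chamber and compared between stages using the whole-cell readout as proposed.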